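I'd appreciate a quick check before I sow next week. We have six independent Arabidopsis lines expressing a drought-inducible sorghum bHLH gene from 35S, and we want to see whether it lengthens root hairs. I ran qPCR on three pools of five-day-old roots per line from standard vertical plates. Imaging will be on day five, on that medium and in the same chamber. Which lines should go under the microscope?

Most people would start with the highest expressers, and here that is correct. Such a choice becomes risky when an assay imposes stress, which can reduce a 35S-driven transcript after the lines have been ranked. Although drought induces this gene in sorghum, you will image unstressed roots that match your RNA samples.

Rank by transgene Ct minus mean reference Ct, and take the three lowest. Grow them beside wild type, measure mature hairs in the same root zone with genotypes concealed, and check that the independent lines agree.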